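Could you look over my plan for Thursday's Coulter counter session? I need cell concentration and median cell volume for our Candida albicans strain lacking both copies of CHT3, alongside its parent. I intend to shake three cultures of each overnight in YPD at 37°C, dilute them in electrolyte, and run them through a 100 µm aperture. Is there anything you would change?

Change how you grow them. In YPD broth this mutant's daughters stay attached, so the instrument reads each cluster as one oversized cell. The defect depends on growth conditions. Grow both strains at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for 24 hours, then restreak for another 14. Harvest straight into PBS and wash, with no broth step. Evidence for separation on these plates is thin, so confirm microscopically that both strains give mostly singles and budding pairs. Report the volumes as those of plate-grown cells.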